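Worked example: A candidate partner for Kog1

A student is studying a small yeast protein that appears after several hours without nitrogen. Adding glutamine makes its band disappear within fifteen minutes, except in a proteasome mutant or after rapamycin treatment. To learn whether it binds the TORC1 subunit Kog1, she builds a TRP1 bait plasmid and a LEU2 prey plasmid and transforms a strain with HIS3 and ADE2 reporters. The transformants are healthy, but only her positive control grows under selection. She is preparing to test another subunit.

The telling detail is the band's disappearance when nitrogen returns. Her plates contain abundant nitrogen, so the prey is probably being destroyed throughout the incubation. Changing subunits would leave that untouched.

Her blots suggest two remedies, but only one suits a growth assay. Rapamycin at 200 ng/mL can preserve such a protein, yet it also arrests the cells. Reducing it until colonies form may restore degradation, and it acts on the very complex she is using as bait. Inhibiting the proteasome in the agar preserves the prey even after phosphorylation, and her usual strain can still grow.

She should proceed as follows.

1. Make synthetic dextrose agar lacking leucine and tryptophan, a second batch also lacking histidine, and a third lacking adenine in place of histidine. Combining both selections could suppress a faint signal.
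2. Prepare 15 mM MG-132 by dissolving it at 7.1 mg/mL in DMSO.
3. To 500 mL of autoclaved agar at about 55°C, add 2.5 mL of stock and 150 µL of 10% SDS. This yields 75 µM MG-132, 0.5% DMSO and 0.003% SDS. Without SDS, uptake is poor.
4. Pour companion plates with the same solvent and detergent but no inhibitor.
5. On each plate, spot a tenfold series, starting at OD600 1, of Kog1 with the candidate, positive control and negative control preys.
6. Read the plates after three days at 30°C.

The candidate scores positive if it outgrows the negative control under selection and matches it on −Leu/−Trp. If this happens only with MG-132, degradation plausibly explains her first result, though the drug's broad effects call for an in vitro binding or kinase assay.

The recipe rests on slender evidence. She should lower the dose if controls struggle only on drug plates, and verify by immunoblot that the prey rises before accepting a negative. It should not rescue proteins that are poorly expressed, wrongly oriented or degraded in the vacuole.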